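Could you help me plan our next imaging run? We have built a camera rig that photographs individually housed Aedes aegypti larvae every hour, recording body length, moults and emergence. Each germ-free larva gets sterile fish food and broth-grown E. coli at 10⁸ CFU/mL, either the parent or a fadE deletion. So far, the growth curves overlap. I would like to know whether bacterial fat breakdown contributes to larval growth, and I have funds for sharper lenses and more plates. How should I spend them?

The usual move is to measure more precisely under the same conditions, but better lenses cannot reveal a deficit that the inoculum has already made up. That many broth-grown cells probably deliver nutrients which a small founding population would have to make from the food.

Spend the money on a second dose.

1. Wash both strains and inoculate each at about 10³ and 10⁸ CFU/mL in one run. Verify doses by plating, keep food equal and include uninoculated wells.
2. If the parent supports larvae unreliably at 10³, titrate up to the lowest dose that works.
3. Image for 14 days in about five independent replicates, classifying adults, stalled larvae and deaths.
4. Plate water over time, and fourth instars, from parallel wells. Your camera cannot tell poor colonisation from a metabolic defect.
5. Fit the binomial mixed model adult ~ strain * dose + (1 | replicate), comparing strains within doses with multiplicity correction.

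A deficit confined to the low dose, with normal bacterial counts, points to a masked metabolic contribution. Confirm it by complementation. Evidence for masking is limited to this pathway, host and diet, and the threshold dose is unknown.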